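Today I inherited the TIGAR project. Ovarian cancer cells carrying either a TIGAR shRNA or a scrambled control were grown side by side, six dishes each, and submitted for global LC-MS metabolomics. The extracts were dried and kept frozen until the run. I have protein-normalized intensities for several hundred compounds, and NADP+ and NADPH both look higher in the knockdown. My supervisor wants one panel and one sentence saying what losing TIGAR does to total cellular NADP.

NADP+ and NADPH degrade and interconvert in general-purpose extracts, so these intensities reflect what survived and ionized. If the knockdown changes the extract, perhaps by lowering glutathione, the two groups may be distorted differently. My apparent rise could be a real fall, despite matched dishes and two agreeing peaks. The evidence on the cause and frequency of such reversals is thin, so I need to find out for these cells.

I'll start with the spreadsheet, looking at nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent enzymes. A mismatch would deepen my doubt, though a match wouldn't remove it.

The decisive work is a new harvest, because no standard curve can repair the stored extracts. I'll seed five replicates per group, plus wells for protein and spikes. The moment the medium comes off, I'll add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid to stop the enzymes. After about three minutes on ice, each 100 µL gets roughly 9 µL of 15% ammonium bicarbonate. I'll use a timer, as extra time in acid costs NADPH. Then I'll centrifuge cold and run targeted LC-MS that afternoon, with separate fresh curves and, if available, isotope-labeled standards added at extraction.

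Spare wells from each group will get solvent spiked with one form or the other. I'll calculate (spiked result − unspiked result) / amount added and see whether either spike turns up as its partner. Any recovery gap between groups has to be well below the effect I report.

The panel will show each replicate's (moles NADP+ + moles NADPH) / protein, both separate forms, and the fold change with its confidence interval. If the validated assay contradicts the profile, I'll go with the assay and say that they differed.

In that event I'll also test whether TIGAR overexpression does the reverse, and label overnight with [1,2-13C]glucose. After natural abundance correction, lactate M+1/M+2 estimates oxidative pentose phosphate flux relative to glycolysis. That tells me about NADPH production, while pool size still comes from the targeted measurement.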